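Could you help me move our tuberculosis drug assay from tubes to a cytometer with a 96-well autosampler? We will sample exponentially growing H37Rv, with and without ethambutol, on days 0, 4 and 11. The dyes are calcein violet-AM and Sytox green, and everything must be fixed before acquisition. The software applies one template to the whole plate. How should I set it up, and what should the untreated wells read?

Plan on roughly 90–95% calcein-only and 0–5% Sytox-only in your day 0 wells. There is no need to budget for large losses from dye loading or fixation, and a template that accepts 65% could carry a gating error across every plate.

1. Reserve wells for unstained cells, each dye alone, and dual-stained untreated and heat-killed cells.
2. Make up a fresh vial of calcein violet-AM in 25 µl DMSO. Each dual-stained well gets 100 µl dilute culture, 0.5 µl of this stock and Sytox to 0.2 µM. Leave the plate in the dark at 37°C for an hour.
3. Spin in sealed carriers for two minutes at about 2,900 × g, then resuspend in buffered 4% formaldehyde for 30 minutes. You need no extra wash. Validate inactivation in this format before any plate leaves containment.
4. Collect calcein using the 405 nm laser and 450/50 filter, and Sytox using 488 nm and 530/40.
5. Build the template from polygons. Keep over 95% of unstained events double-negative, and take your calcein cutoff from them.
6. Now display the dual-stained untreated well and stretch the live polygon along the Sytox axis until it holds the whole live cluster. This matters most, because quadrants from unstained wells can score ordinary Sytox background as damage.
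7. Enclose the heat-killed cluster as dead, and label the remaining upper region double-positive.
8. Inspect the single-dye wells for spillover, and confirm that wells with 0, 25, 50, 75 and 100% killed cells read accordingly.

Put untreated cells of matching age on every plate, since by day 11 they may be only about 60% calcein-only, with many now double-positive. Keep counting colonies too, as staining cannot tell you whether treated cells will regrow. These expectations rest on one laboratory's chemostat-derived cultures, so try a controls-only plate in your medium first.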